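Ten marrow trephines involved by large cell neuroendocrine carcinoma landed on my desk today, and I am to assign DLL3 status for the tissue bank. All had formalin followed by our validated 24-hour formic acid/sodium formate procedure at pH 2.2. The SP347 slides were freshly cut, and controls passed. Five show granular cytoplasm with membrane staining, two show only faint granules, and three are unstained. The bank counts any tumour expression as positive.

I start by matching the decalcifier and exposure time to the staining pattern, since that decides whether I can trust these slides. The danger with SP347 arises after a day or two in formic/hydrochloric acid at around pH 0.1. That can weaken real expression and put false membrane staining on negative cells, so I would hold any membranous-only case from such a bath as indeterminate.

These trephines had buffered formate at pH 2.2, under a procedure we have validated. There was no strong-acid exposure, and I can read them normally. Membrane staining alongside cytoplasmic granules is a recognised pattern of real expression. The two faint cases also have the expected granular pattern and meet the bank's criterion.

I will note each compartment and calculate the usual H-score, adding the percentage of weak cells, twice the percentage of moderate cells and three times the percentage of strong cells. Then I will enter seven as positive and three as negative, with their processing details. I have no reason to request replacement tissue.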